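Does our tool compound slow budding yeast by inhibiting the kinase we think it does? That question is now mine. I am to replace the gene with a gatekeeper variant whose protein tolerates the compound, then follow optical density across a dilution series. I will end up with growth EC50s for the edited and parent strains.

An unshifted curve would not settle this. Malaria parasites with inhibitor-resistant CDPK1 grow normally and gain no protection, yet that enzyme has lost about half its activity. My swap could likewise change two things at once. I will measure phosphorylation of a separate substrate per amount of kinase, since self-phosphorylation can conceal weakness. I will also compare two independent transformants with the parent, include cycloheximide as an unrelated drug and assay kinase inhibition in treated yeast. Strong, specific resistance will mean on-target action. A weak enzyme without resistance will send me to test the compound on likely backup kinases.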